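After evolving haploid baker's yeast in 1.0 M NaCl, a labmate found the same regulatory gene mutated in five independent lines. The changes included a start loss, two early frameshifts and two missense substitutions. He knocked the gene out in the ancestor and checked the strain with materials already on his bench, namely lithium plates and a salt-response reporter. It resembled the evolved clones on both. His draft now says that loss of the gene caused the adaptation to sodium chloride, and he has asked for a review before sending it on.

The claim needs a direct test. A deletion can share lithium resistance and reporter activity with evolved alleles yet be more sensitive to NaCl than the ancestor. Start losses and frameshifts may leave residual or altered function. Such reversals rest on limited evidence and their frequency is unknown, but his assays could not reveal one.

The essential addition is to rebuild several exact alleles, including the start loss and a missense change, at the ancestor's native locus. Any marker must also go into the wild-type control. He should spot tenfold dilutions of the ancestor, reconstructions, evolved clones and knockout on the original 1.0 M NaCl medium and on unstressed medium. A reconstruction matching its evolved clone establishes sufficiency. He can equate it with gene loss only if the knockout also matches on NaCl.

A backcross provides independent support. With one causal locus, tetrads should contain two resistant spores, and the allele should approach 100% of reads in a resistant pool and 0% in a sensitive pool, using about twenty spore clones each.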